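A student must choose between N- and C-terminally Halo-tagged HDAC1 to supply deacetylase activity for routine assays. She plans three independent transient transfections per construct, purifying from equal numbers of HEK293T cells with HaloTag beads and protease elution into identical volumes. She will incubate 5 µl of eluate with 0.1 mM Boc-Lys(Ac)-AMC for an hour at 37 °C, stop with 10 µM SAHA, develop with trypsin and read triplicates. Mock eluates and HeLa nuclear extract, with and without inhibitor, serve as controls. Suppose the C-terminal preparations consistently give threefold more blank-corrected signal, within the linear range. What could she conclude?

The C-terminal construct supplies about three times as much deacetylase activity per microlitre of eluate, assuming the controls show low mock signal and inhibition by SAHA. The difference could reflect better expression or recovery, so it does not establish that each enzyme molecule is more active. That distinction would matter if she were studying how tag position affects catalysis, but she needs a source of activity, and extra enzyme serves that purpose just as well. Equal cell numbers, identical elution volumes and consistent results across independent transfections make this a fair comparison of usable yield. She should choose C-terminally tagged HDAC1, which will support roughly three times as many assays per preparation.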